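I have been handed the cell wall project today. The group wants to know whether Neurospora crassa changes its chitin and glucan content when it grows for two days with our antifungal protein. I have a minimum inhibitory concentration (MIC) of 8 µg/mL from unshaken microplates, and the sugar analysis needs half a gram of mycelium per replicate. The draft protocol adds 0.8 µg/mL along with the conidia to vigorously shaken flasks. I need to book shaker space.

Before booking, I need a dose that leaves any walls to analyze. In shaken flasks, around MIC/60 can prevent growth, and half that can leave only a twentieth of normal biomass, even with richer broth and more spores. That evidence is narrow, so I will check our protein under the final flask conditions, halving from 0.5 to about 0.008 µg/mL beside an untreated control. I will weigh the harvests, choose reproducible partial inhibition, and divide half a gram by that yield, rounding up, to count flasks. Briefly treating grown mycelium would miss our two-day question.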